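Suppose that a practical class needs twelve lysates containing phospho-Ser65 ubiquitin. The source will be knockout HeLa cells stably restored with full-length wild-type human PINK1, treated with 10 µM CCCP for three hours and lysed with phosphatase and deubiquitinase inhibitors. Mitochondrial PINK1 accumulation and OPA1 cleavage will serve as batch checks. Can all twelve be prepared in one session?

Loss of the modification during handling is the obvious concern, and the inhibitors cover it.

A subtler issue is that an enzyme's accumulation is vouching for its product. This exaggerates success when something can arrive yet miss a further activating step. PINK1 attached directly to the outer membrane can do so, building up without detectable ubiquitin or Parkin phosphorylation, probably because it avoids the TOM import complex. Experience with those fusions is mixed, including reports of Parkin recruitment, and their users should check phosphorylation directly.

Here, however, the protein is full-length wild type. Its own targeting sequence delivers it to TOM, and the predicted helix beginning at Ile111 is intact. Under these conditions, depolarization brings both accumulation and activation, and OPA1 cleavage confirms the depolarization. Treat and harvest all twelve dishes together, apply the planned batch checks, and freeze the lysates in aliquots.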